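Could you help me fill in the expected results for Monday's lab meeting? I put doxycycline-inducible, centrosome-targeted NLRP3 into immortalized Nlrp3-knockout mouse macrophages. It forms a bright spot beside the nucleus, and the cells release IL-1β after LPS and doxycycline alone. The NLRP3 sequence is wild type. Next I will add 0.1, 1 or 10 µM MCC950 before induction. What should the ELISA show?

Predict roughly 100% of vehicle at all three doses. MCC950 holds the NACHT domain closed, and forced clustering probably loosens that state, so neither an intact binding site nor early dosing ensures inhibition. This mechanism is inferred, and the evidence covers few constructs.

Check your drug on wild-type NLRP3 stimulated with nigericin. Alongside it, treat the fusion with 1.5–6 µM CY-09 or 0.5–2.5 µM oridonin, and calculate 100 × treated/vehicle. Expect both to lower IL-1β with increasing dose. Provided priming and viability are unharmed, that supports signaling through NACHT despite the flat MCC950 curve.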